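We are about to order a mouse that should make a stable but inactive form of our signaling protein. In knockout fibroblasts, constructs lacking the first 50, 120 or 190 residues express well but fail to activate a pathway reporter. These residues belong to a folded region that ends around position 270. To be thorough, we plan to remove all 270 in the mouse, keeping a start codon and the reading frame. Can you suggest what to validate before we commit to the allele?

Ordering now could give you a supposedly inactive allele that still signals. You are assuming that a bigger deletion must be at least as damaging as a smaller one. Yet your tested proteins all keep part of the fold, and that debris may be what disables them. Your mouse design would clear it away.

First put the exact proposed protein into the knockout fibroblasts, alongside deletions through about 280 and 290, the front region alone and your earlier constructs. Verify expression, and assay each wherever it localizes. Subtract the empty-vector reporter signal, divide by the similarly corrected wild-type signal and multiply by 100. Look for activity reappearing as the deletions lengthen, and confirm it with independent clones. Make sure you could detect a tenth of normal output, since that might spoil your experiment.

If signaling returns, change the design and screen short alanine substitutions at conserved sites for a stable, inactive protein. If it stays at background across the endpoints, your allele is reasonable. How often such rebounds occur is unknown, and fibroblasts cannot speak for every tissue, so check signaling in the animals too.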